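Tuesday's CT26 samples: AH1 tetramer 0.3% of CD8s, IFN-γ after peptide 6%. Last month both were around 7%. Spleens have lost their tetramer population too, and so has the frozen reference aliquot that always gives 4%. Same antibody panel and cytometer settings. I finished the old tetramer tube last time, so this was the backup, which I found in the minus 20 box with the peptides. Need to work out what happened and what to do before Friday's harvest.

Freezing almost certainly ruined the backup tetramer, which should have been at 4°C. The reference failed too and IFN-γ held at 6%, so the T cells are there. Tuesday's cytokine data stand, but I'll exclude the tetramer numbers.

Today I'll order or borrow H-2Ld AH1 tetramer, or make some from properly stored biotinylated monomer if we have any. Before Friday, I'll compare it with the backup on the reference aliquot, expecting about 4% from the new one. If both fail, I'll check that channel with an antibody in the same fluorochrome.

If nothing arrives in time, I'll harvest anyway, run IFN-γ fresh, and freeze spleen and spare tumor cells to stain later alongside the reference. The new tube goes in the fridge, in the dark, labeled "Do not freeze."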